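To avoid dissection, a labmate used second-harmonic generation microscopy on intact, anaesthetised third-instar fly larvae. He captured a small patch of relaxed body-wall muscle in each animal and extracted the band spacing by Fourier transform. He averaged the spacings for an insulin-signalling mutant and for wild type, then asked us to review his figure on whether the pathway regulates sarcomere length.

Precise optics cannot separate genotype from growth: smaller third instars can have shorter sarcomeres without any defect. He should tile one named muscle, such as VL3, from end to end. Evidence for size dependence is mixed, so he should plot spacing against fibre length within each genotype. Next he should fix an overlapping length window, perhaps 400–500 µm, and compare larval averages within it, counting exclusions. Poor overlap calls for better-matched animals. He should also exclude Tubby, which shortens sarcomeres, and test locomotion, since inactivity can lengthen them.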